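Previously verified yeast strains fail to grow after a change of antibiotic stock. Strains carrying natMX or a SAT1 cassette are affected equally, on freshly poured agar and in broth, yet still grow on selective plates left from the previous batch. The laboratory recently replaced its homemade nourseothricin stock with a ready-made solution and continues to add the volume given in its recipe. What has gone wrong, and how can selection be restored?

Most likely the ready-made solution is more concentrated than the homemade stock, so the usual volume now delivers an overdose. Commercial solutions are commonly 100 or 200 mg/mL. If the recipe was written for 10 mg/mL, for example, the medium now contains ten or twenty times the intended dose. Both natMX and SAT1 encode acetyltransferases that inactivate the drug, and enough drug can overwhelm either. Growth on the old plates shows that the strains are still resistant, provided those plates still stop a sensitive parent.

Compare the concentration on the bottle with the one the recipe assumes, and recalculate. The usual final concentration for S. cerevisiae in YPD is 100 µg/mL, which takes 1 mL per litre of a 100 mg/mL stock or 0.5 mL per litre of a 200 mg/mL stock. Add it once the agar has cooled to about 55°C, and mix well. Discard the overdosed plates, but rescue the broth by diluting it with drug-free medium.

If the stated concentrations match, the homemade stock may have been weaker than labelled through age or a weighing error, with the recipe adjusted to suit it. Check also that the new bottle really is nourseothricin. The remaining possibility is a fault in the new base medium, which would show as poor growth even without antibiotic.

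One small experiment separates these. Using a single batch of medium, prepare 0, 25, 50, 100 and 200 µg/mL, and spot dilutions of a natMX strain, a SAT1 strain and the sensitive parent. After two to three days at 30°C, choose the lowest dose that completely stops the parent while both marked strains grow well. Test broth separately, as it may need less. If no dose discriminates, use another lot or fresh powder and contact the supplier.

Meanwhile, verified integrants can be kept on plain YPD. Rewrite the recipe to give the final concentration, so that the volume is recalculated whenever the stock changes.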